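A competition assay is meant to tell you how much labelled antibody fragment sits on its receptor: add excess unlabelled fragment and count what disappears. But when the labelled fragment carries a cell-penetrating peptide, signal can disappear from receptor-negative cells too, possibly because nonspecific contacts are also displaced. Any subtraction credits the target with everything the blocker removes.

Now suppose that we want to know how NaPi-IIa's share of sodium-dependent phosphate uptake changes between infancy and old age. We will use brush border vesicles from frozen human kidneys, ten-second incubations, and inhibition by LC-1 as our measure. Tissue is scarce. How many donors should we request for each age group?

Before counting donors, notice that this too is a difference produced by one blocker, which will include any neighbouring process it touches. NaPi-IIa corresponds to the receptor, and its SLC34 relatives, NaPi-IIb and NaPi-IIc, to the displaceable background. If they carry more as NaPi-IIa carries less, an age difference could be masked however many donors we recruit.

We have no target-free human kidneys to match the negative cells, so we need a second drug. LC-1 is known to block all three transporters, overstating NaPi-IIa by roughly 20–40 percentage points. Split each preparation among vehicle, selective BAY-767 and LC-1, in triplicate in NaCl and KCl. Take NaPi-IIa from the sodium-dependent uptake lost to BAY-767, and NaPi-IIb/c from the gap between the drugs. Pilot that design, and calculate donor numbers from the spread of the BAY-767 estimates.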